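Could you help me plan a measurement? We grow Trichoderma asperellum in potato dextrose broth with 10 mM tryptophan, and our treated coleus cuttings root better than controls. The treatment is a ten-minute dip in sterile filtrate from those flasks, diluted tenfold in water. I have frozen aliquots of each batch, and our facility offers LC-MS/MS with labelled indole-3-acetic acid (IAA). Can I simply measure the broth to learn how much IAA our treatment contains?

Yes. Broth measurements mislead when they stand in for a fungus growing somewhere else, such as on dilute plant agar, where a good producer may make no detectable IAA. Your cuttings receive sterile filtrate from the very cultures you will measure, so the broth is the right sample.

1. Thaw an aliquot of each batch on ice, away from light. Keep batches separate so that you can see how much they vary.

2. Prepare a blank of uninoculated broth with the same tryptophan, incubated and filtered in the same way. This reveals any IAA that did not come from the fungus.

3. Add a known amount of labelled IAA to a measured volume of every sample before extraction, to correct for losses. Spike an extra blank with ordinary IAA to check accuracy.

4. Bring the samples to pH 3 and shake with half a volume of ethyl acetate in the dark. Dry the organic layer and dissolve it in the facility's injection solvent.

5. Run the samples with a calibration series. Confirm identity by retention time and fragment ion ratios, and calculate the original filtrate concentration from the ratio of unlabelled to labelled signal. Repeat anything above the calibration range with less filtrate.

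6. Divide the filtrate concentration by ten to obtain the concentration in the dip. Report that total, and subtract the equally diluted blank to give the fungal contribution.

That answers your question. If you also want to know whether this much IAA is enough to explain the rooting, dip randomly assigned cuttings in diluted filtrate, diluted blank, or diluted blank brought to the same IAA concentration. Similar gains from the filtrate and the supplemented blank would suggest that it is.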